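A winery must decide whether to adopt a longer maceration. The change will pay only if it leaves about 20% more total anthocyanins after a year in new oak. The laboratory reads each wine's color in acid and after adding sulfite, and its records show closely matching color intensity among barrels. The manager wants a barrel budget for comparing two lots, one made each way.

The budget follows from the variance of the reported number. Anthocyanins are proportional to T − S, where T is total pigment color and S is scaled sulfite-resistant color. Across barrels,

Var(T − S) = Var(T) + Var(S) − 2Cov(T, S).

Polymerization shrinks the mean remainder without necessarily shrinking this variance. Its coefficient of variation (CV) can thus reach 30–50%, roughly tenfold that of color intensity.

With n barrels per lot, the difference between means has a percentage standard error near CV × √(2/n). For 80% power at 5% significance, the difference d must span 2.8 standard errors. Rearranging gives

n = 2 × (2.8 × CV/d)².

For d = 20 and CV = 40, that means 63 barrels per lot. A handful would probably miss a profitable change.

Because cost grows with CV², first test individual year-old barrels by both the current assay and HPLC or the pH-differential assay. Those alternatives may give 3–10%, though support is limited and the cause unknown. Then budget from the CV measured with your chosen assay.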